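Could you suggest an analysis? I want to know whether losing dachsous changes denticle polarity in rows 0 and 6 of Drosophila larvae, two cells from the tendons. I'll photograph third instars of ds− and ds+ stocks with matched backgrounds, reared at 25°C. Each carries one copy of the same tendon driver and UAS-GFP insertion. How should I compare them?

Tendon expression with a distant readout brings a known problem to mind. When only one group makes an extra protein, incidental effects can pass for its specific activity. Driving Dachsous in tendons, for instance, can shift these rows even without its partner Fat, inflating estimates of signalling range.

That mistake requires an added load that the reference group lacks. Your groups carry the same driver and marker at the same dose, and neither overexpresses Dachsous, so compare them directly. Score blind, taking anterior-pointing minus posterior-pointing denticles over the total for each row and larva. Start with at least five larvae per genotype, and report the difference with its confidence interval.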